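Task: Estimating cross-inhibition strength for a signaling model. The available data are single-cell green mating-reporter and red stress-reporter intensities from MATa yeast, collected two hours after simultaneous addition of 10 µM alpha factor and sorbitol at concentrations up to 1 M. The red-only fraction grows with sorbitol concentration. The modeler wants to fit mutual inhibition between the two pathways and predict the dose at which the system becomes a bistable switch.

Dead yeast stop making reporters but can still fluoresce red, so intensities alone cannot distinguish death from a stress-only signaling state. At your highest sorbitol dose with pheromone, about a third of cells may be dead. Fitting them would exaggerate inhibition and could produce a switch that living cells lack.

Collect new data before fitting, using KCl at up to 0.75 M, where mortality should be around a fifth as high. At every dose, stain with 0.01% methylene blue before treatment, at two hours and at the endpoint. Include untreated and single-stimulus controls, and calculate blue cells divided by total cells from several hundred. This check matters because the expected losses come from one strain background at high doses.

Fit only cells that the stain identifies as alive, and report the exclusions. Use identically treated reporter-free cells to identify false red signal. Sample for about three hours so that a delay is not fitted as inhibition. Reuse the sorbitol data only if viability was recorded independently, because deleting red-only cells by colour would presuppose the answer.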